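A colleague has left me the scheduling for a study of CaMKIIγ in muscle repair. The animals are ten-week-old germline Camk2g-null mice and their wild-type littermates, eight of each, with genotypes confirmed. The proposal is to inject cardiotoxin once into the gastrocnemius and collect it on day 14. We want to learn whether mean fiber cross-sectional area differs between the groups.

Seeing CaMKII in a regeneration experiment makes me ask whether any protein could be left when repair starts. That is a concern when tamoxifen deletes the gene from satellite cells that have already made it. Early evidence suggests they can keep it through at least three months of quiescence, while neighboring fibers retain working genes. In that setting I would injure once to deplete it, allow eight weeks for rebuilding, verify the loss by western blot, and collect my outcome after reinjury.

These animals are germline nulls, however. Their satellite cells and fibers have never had a functional Camk2g gene, so there is no store of CaMKIIγ to dilute. A preliminary injury would cost two months and another procedure without making the knockout any more complete.

I will schedule the experiment as proposed. Both groups get one injection, and I will measure whole sections from day 14 blind to genotype, treating each mouse as one observation. Any difference will describe lifelong loss of CaMKIIγ throughout the body.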